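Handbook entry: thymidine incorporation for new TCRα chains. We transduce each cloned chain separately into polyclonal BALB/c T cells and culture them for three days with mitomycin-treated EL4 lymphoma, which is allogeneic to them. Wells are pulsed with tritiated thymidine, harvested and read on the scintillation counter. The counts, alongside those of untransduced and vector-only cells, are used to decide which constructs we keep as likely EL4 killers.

1. Run a parallel plate against mitomycin-treated C57BL/6 splenocytes, which share EL4's MHC haplotype. T cells can kill tumors without measurably dividing, so EL4 alone may miss about half the useful chains.
2. Keep chains significantly exceeding their syngeneic backgrounds and control T cells on either plate, because each stimulator can miss killers.
3. Let a killing assay decide, since splenocytes may carry antigens EL4 lacks. Require above-control EL4 killing that spares a syngeneic tumor.
4. Test some double negatives for killing too, because the evidence on losses is thin.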